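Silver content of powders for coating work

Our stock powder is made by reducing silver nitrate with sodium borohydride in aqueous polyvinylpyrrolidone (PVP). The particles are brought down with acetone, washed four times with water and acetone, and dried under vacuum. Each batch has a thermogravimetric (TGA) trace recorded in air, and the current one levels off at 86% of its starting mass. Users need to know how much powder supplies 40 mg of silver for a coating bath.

1. Record 86% as an upper limit. Borohydride becomes sodium borate, which acetone can precipitate again at every wash. It survives heating and is weighed with the silver.

2. Collect an X-ray pattern from 5 to 90° 2θ with copper radiation. Starting low reveals borate reflections below silver's first peak near 38°.

3. If the borate tincalconite appears, obtain its weight fraction T and silver's fraction S by Rietveld refinement. Estimate silver content as 0.86 × S / (S + 0.69T), since tincalconite keeps 69% of its mass on dehydration. This is approximate because diffraction misses amorphous borate and can understate silver.

4. Digest a weighed portion in nitric acid and measure silver by atomic absorption. This step matters most because it counts only silver. Divide 40 mg by the measured fraction to get the powder mass.

5. If the assay falls below the residue, analyse for boron and sodium. Remove any borate by dialysis against water, then repeat the assay.

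Salt can make up roughly a fifth of the crystalline material, but evidence on typical amounts is thin, so check every batch.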